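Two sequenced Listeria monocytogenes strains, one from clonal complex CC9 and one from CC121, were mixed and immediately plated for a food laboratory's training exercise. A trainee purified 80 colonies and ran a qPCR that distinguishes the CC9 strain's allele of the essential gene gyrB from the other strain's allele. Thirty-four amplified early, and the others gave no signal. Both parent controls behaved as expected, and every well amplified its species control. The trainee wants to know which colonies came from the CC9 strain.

A negative well can arise from a failed reaction, a different strain, or the right strain lacking its marker. The third route matters with dispensable genes such as lmo1118, which can be missing from some members of a resident CC9 clone. Exclusion then requires positive assignment to another complex.

Here the target is gyrB, which a cell cannot lose and still form a colony, and immediate plating left practically no time for the allele to change. The controls rule out failed reactions. Only the second route remains, so score the 34 positives as CC9 and exclude the other 46 without further testing.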